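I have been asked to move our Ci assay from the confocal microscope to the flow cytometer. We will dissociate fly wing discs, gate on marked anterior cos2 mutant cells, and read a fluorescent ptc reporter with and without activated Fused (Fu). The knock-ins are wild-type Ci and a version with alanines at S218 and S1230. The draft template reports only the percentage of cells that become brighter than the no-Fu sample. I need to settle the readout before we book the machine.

That gate cannot show me a decrease. Without Cos2, Fu should still strongly stimulate intact Ci, but a variant missing site clusters will probably stay flat or dim, whatever instrument reads it. Retaining S1382 does not guarantee a rise. I will subtract median fluorescence without Fu from that with Fu, scale to a same-day wild-type reference, and test two-sided across independent preparations. Wild-type Ci must rise. Evidence for the reversal is limited, so I will also run smo clones that keep Cos2, where this variant may still respond.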